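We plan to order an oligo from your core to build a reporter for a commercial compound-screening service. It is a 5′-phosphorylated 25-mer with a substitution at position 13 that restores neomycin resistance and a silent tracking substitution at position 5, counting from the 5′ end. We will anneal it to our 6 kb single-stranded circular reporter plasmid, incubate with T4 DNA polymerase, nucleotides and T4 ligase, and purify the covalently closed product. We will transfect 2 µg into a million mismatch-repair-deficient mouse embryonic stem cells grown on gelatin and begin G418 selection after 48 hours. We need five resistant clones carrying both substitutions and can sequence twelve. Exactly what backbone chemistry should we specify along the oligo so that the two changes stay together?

The two substitutions are 13 − 5 = 8 nucleotides apart, so the question is whether anything could remove the tracking change while sparing the selected one.

An oligo delivered directly into cells can lose its 5′ end to nucleases before incorporation, which would argue for protective chemistry. Here, however, it is extended and ligated in vitro, and only closed circles are purified. The cells receive both changes within a continuous strand with no oligo ends to attack.

Loss during synthesis is also unlikely. T4 DNA polymerase has no 5′ to 3′ exonuclease and displaces strands poorly, so it should stop on returning to the phosphorylated end. Its proofreading activity works from the 3′ end, where twelve paired bases and the supplied nucleotides protect position 13. It would also have to remove the resistance change before reaching position 5. The mismatch near the 5′ end could cause fraying and reduce ligation, but that would cost yield, since unligated molecules are discarded.

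Inside the cells, the plasmid is a heteroduplex, and G418 selects for only one of its changes. Mismatch repair is absent, so replication of the new strand should copy both together. A glycosylase could still act on a susceptible mispair, such as G:T in a CpG context, but this is a sequence-dependent risk that backbone protection would not reliably remove. Breakage or recombination during integration should rarely fall within so short an interval.

The order should specify ordinary DNA with phosphodiester linkages throughout and the planned 5′ phosphate, without phosphorothioates or locked nucleotides. Most resistant clones should carry both substitutions, and provided that selection yields twelve colonies, finding five among them is very likely.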